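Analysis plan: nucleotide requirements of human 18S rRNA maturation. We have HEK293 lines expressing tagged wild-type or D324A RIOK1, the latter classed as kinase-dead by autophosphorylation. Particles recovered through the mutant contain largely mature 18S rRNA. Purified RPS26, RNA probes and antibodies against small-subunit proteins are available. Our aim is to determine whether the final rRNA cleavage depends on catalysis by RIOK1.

Maturation with D324A will not count as evidence that catalysis is dispensable. Structural density suggests that this mutant splits ATP and retains ADP and a phospho-aspartate, at an unknown rate. Free-phosphate measurements could miss that event.

**Primary comparison.** We will deplete RPS26 to obtain uncleaved particles from both lines. Each preparation will receive buffer, 1 mM ATP or 1 mM AMP-PNP for one hour, with and without RPS26, since ATP alone stimulates only partly. After oligonucleotide-directed RNase H trimming and denaturing electrophoresis, we will compare mature/(mature + precursor) with the buffer value.

**Supporting measurements.** Complexes given alpha-labelled ATP under single-turnover conditions will be denatured so that retained ADP is counted, with RIOK1-free particles as background. RIOK1 remaining on particles will be normalised to a core protein other than RPS26.

**Interpretation.** Stimulation by AMP-PNP will favour binding as the trigger. Its failure will be inconclusive because it may mimic ATP poorly. Mutant accumulation on mature subunits will indicate defective release. Rescue alone will be reported as suggesting that repeated turnover is unnecessary.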